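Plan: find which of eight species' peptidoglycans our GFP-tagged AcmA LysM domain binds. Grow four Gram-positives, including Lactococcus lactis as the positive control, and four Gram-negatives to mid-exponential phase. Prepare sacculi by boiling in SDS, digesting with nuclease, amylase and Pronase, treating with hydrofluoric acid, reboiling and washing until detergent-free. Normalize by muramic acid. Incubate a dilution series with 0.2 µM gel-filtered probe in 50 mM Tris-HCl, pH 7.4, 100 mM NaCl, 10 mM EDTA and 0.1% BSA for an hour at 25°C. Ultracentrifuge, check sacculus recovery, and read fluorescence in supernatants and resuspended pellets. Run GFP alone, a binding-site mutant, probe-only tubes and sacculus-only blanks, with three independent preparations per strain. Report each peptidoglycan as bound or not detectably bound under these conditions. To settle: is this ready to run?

Let us picture a wrong entry in the final table, with Lactococcus binding well and both GFP and the mutant staying in solution. The cause would have to be something that differs between species' preparations, since the positive control only vouches for its own sacculi.

One possibility is masking. Teichoic acids and other wall polysaccharides can keep LysM domains away from the glycan, making a suitable peptidoglycan look negative. Hydrofluoric acid removes the phosphodiester-linked polymers, however, and Pronase removes attached proteins, including Gram-negative lipoprotein. Leftover protease or SDS could damage the probe, but reboiling and washing until detergent-free address both. The acid may also strip some O-acetyl groups, which limits extrapolation to living cells, but our question concerns purified material.

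Next we might worry that thin Gram-negative sacculi stay in suspension, keeping bound probe in the supernatant. That would be a serious risk in a benchtop spin. Here we ultracentrifuge and check recovery directly, so we would notice. Equal muramic acid also does not guarantee equal accessible surface in thick and thin walls. That would complicate an affinity ranking, but a dilution series supports the simpler call of bound or not detectably bound.

What about the buffer? LysM recognition of glycan needs no metal ion, and neither does GFP fluorescence, so EDTA should be harmless. The pH suits GFP, while salt and BSA limit nonspecific sticking, and the mutant should expose what remains. Aggregated probe could imitate binding, but gel filtration and probe-only tubes cover that. Scattering by resuspended walls could distort fluorescence, yet we have sacculus blanks and can compare the gain in each pellet with the loss from its supernatant. A weak interaction could still escape detection, which the proposed wording allows for.

None of these routes leaves a substantial risk of a misleading call, because each is either removed by the preparation or visible in the measurements. We can be reasonably confident that the experiment is ready, and should run it as planned.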